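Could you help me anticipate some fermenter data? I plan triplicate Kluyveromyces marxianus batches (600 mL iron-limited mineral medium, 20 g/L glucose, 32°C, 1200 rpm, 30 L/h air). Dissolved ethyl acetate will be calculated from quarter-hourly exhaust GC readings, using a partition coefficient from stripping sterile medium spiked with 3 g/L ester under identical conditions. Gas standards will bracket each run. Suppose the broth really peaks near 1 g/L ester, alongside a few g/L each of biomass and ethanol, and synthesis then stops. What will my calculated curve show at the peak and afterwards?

Let's start with how fast the air removes ester. We pass 30 L/h through 0.6 L, or 50 broth volumes an hour. Ethyl acetate's gas-to-liquid concentration ratio at 32°C is roughly 0.01, giving a stripping constant near 0.5 per hour. At 1200 rpm, bubbles should leave close to equilibrium with the liquid, in both calibration and culture.

Could ethanol, absent from the calibration, hold extra ester in solution and make us read low? A few g/L is only about 0.1 to 0.2 mole percent. We would need tens of g/L for an appreciable co-solvent effect, so we expect a few percent at most. A few g/L of cells likewise offers little capacity for such a modestly hydrophobic molecule. Both 1 and 3 g/L ester are far below its solubility of roughly 80 g/L, so the coefficient should transfer.

Could we miss the peak through lag? Even a litre of headspace turns over in about two minutes. A reading taken a full 15 minutes after the peak would be only about 12% lower, and the nearest reading will usually be closer.

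So we should see the calculated curve track the real one, peaking at or just under 1 g/L, with roughly 10 mg/L in the exhaust. Once synthesis stops, it should fall approximately exponentially at your sterile stripping rate, halving roughly every 1.4 hours and reaching 0.1 g/L after four to five hours. If the yeast also consumes ester, the fall will be faster, and the curve will correctly report that loss.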